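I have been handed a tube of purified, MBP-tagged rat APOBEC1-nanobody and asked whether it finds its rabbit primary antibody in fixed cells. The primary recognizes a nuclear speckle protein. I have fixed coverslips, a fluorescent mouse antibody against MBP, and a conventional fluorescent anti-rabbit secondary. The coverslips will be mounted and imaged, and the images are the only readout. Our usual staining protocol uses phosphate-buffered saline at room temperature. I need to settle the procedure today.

The step that matters most is staining a matched coverslip without primary antibody, because only that will tell me whether the fusion follows the antibody or sticks to nuclei by itself.

The saline did make me pause. When purified APOBEC1 fusion has to edit RNA, 75 mM NaCl or a temperature of 25 °C can leave nothing visible by Sanger sequencing. That work calls for about 20 mM NaCl overnight at 37 °C, and even then gives only around 25% editing. Other labs' findings are mixed, so anyone taking this batch on to editing should check it with a salt series.

My readout, though, is fluorescence from an antibody to the tag. No cytosine has to be converted, and nanobody binding works in saline. Editing protocols themselves bind in cold saline while the enzyme is paused. I will follow our usual procedure.

1. I will permeabilize the coverslips, rinse them and block them in saline containing BSA.
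2. I will apply the primary for an hour, leaving the control coverslips in blocking solution, and wash three times.
3. I will add the fusion at a few concentrations around 1 µg/mL, incubate for an hour and wash again. One coverslip will get no fusion, to reveal background from the detection antibody.
4. I will apply the fluorescent anti-MBP, wash, counterstain the nuclei and mount.
5. I will stain a separate coverslip with the primary and conventional secondary as a reference, so that the secondary cannot compete with the nanobody.
6. I will image the fusion samples and their controls at identical settings.

If the fusion reproduces the reference speckles, and that pattern needs the primary, I will report that it targets correctly at the concentration with the best contrast. My report will make no claim about catalytic activity.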